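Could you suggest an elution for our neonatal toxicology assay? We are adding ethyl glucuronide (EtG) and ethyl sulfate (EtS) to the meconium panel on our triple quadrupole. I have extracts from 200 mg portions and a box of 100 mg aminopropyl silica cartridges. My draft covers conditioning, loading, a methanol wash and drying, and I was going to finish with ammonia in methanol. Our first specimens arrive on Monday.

Put the ammonia in acetonitrile, because in methanol it brings meconium interferences off with both analytes. Collect EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile, which leaves EtG and the interferences on the cartridge. Once that is done, 1 mL of 1% formic acid in methanol will clear the interferences while sparing EtG. Rinse with 1 mL methanol, dry for 3 minutes, and collect EtG with 1 mL of 3% formic acid in methanol. Evaporate the eluates separately. Before Monday, check each fraction from spiked meconium, since your sorbent may behave differently.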